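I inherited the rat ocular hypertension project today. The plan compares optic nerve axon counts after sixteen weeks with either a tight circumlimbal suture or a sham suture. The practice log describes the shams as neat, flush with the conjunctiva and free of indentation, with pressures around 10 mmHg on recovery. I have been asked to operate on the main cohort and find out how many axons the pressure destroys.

The word "flush" worries me. Such loops can start at normal pressure and produce sustained hypertension three to five weeks later, even on fully grown eyes, so my controls could lose axons too. Sliding forceps underneath would not rule that out.

I will tie shams very loosely and confirm visible space under the exposed thread after securing the knot. Since no gap is proven safe, I will measure all groups weekly through week sixteen. My rule, fixed today, is that each sham needs at least 80% of its readings below 20 mmHg.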